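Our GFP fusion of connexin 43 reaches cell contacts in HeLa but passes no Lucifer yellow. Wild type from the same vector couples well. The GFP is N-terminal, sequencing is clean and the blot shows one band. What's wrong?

The N-terminal GFP is almost certainly the problem. The connexin N-terminus folds into the pore and helps control gating and permeability, and Cx43 tagged there is known to form plaques without making working channels. That fits your clean sequence, single band and normal trafficking. A longer linker or smaller tag at that end is unlikely to rescue it.

Move the tag to the C-terminus, leaving the native N-terminus with no extra residues. Use monomeric EGFP or monomeric superfolder GFP on a flexible linker of about 7 to 10 residues, and remove the Cx43 stop codon. This arrangement passes dye in HeLa, although it masks the ZO-1 binding site, tends to give larger plaques and changes gating somewhat.

If ZO-1 binding or plaque size matters, try a small internal tag in the cytoplasmic tail, away from the terminal binding motif and known phosphorylation sites, and validate its coupling. Coexpressing untagged Cx43 with the C-terminal fusion also helps normalize plaque size. If you only need to identify expressing cells, the safest choice is untagged Cx43 with IRES-GFP, followed by antibody staining for localization.

For the next test, compare the new fusion with wild type and untransfected cells 24 to 48 hours after transfection. Inject around 15 to 20 cells per condition, choosing fusion pairs with a visible shared plaque, and score spread at a fixed time, such as three minutes. Photograph the GFP first, because Lucifer yellow will swamp that channel, or use Alexa Fluor 350 to separate the signals. Block by 100 µM carbenoxolone helps confirm that transfer is junctional, since recently divided sisters can share dye through a cytoplasmic bridge.

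Keep the old construct as a control that forms plaques without passing dye, but avoid using it as a tracer alongside wild type, because the subunits can mix and alter coupling.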